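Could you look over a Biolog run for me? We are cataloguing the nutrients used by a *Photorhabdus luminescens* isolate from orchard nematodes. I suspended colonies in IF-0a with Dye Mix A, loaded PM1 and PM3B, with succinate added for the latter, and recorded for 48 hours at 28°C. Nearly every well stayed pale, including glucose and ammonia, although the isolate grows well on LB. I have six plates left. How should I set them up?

Most people would first add vitamins or extra nutrients, but that leaves the likely cause in place: IF-0a is reported to inhibit *Photorhabdus* growth and respiration. Replace it with ammonium-free M9 salts plus dye. Add 0.05% Casamino Acids for PM1, because your isolate probably cannot use inorganic nitrogen. For PM3B, add 20 mM D-mannose instead, and judge success by glutamine, since ammonia may stay blank. The evidence covers few strains, so before spending your plates, compare both fluids with identical dye and cell density, supplying mannose and Casamino Acids in each.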